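The FLAG tag is short and crowded with charge. On a peptide substrate it can prevent the enzyme ProcM from forming a ring, possibly because of that charge, although the same enzyme succeeds when the more neutral HA tag is used.

In fission yeast, a fluorescent tag on the wall-building enzyme Bgs1 partly repairs division in cells lacking a ring-anchoring protein, possibly by making Bgs1 more stable or active. The missing protein then seems less important than it is. In both cases, the label changes the process under observation.

**Worked case**

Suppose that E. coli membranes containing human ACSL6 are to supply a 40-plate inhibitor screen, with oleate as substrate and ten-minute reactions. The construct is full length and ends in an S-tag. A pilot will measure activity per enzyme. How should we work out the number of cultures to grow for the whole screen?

The budget rests on a labelled protein, whose activity may be partly set by its label. The S-tag corresponds to FLAG or the fluorescent protein, and the pilot rate to ring formation or division. Those examples run in opposite directions, so the direction here must come from knowledge of ACSL6. It is downward, which would mean growing surplus cultures to screen an impaired enzyme.

A C-terminal tag can reduce ACSL6 activity about tenfold against an N-terminal tag, probably by obstructing closure of the catalytic domains. Because laboratories report mixed results, expand the pilot. Express the present construct, an untagged one and an N-terminal His6 version with its native C-terminus separately, and normalise with one anti-ACSL antibody. Choose a construct whose kinetics match the untagged enzyme, then calculate cultures from its measured activity per batch.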